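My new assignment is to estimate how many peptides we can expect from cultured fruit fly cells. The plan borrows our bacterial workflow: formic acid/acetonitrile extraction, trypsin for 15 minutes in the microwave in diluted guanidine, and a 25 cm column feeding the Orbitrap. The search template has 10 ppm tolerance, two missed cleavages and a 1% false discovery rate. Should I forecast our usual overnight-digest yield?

What catches my attention is that the material changes while the rule for recognising it stays put. Any all-or-nothing criterion will undercount a population whose members often lack the required trait. I remember this from synapse counting, where insisting on the scaffold protein gephyrin works tolerably on dendrites but misses many real inhibitory synapses on cell bodies.

My required trait is being almost fully cut. Overnight peptides generally are, but fifteen-minute peptides may not be, and then their sequences won't even be candidates. I suspect that the template will give a low count, which we could easily mistake for sample loss.

With bacteria, this preparation can leave a majority of heavily miscleaved peptides, and a limit of five brings roughly 2.4 times the identifications of two. I don't know that fly cells behave alike, so my forecast will wait for a pilot. I'll take masses from all fragmented precursors, because the matched ones would hide the problem, and see whether the fraction under 3,000 Da falls well short of the conventional 85%. Then I'll extend the range to about 6,000 Da and search at two, three, four and five, changing nothing else. If five still adds many peptides, I'll keep going, and quote the yield where the curve flattens.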